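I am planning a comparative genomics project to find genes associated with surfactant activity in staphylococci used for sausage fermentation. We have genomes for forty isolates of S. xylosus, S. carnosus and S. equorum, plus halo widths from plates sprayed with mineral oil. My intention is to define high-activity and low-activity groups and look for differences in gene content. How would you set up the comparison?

Most people would split the isolates at the median halo width and start testing genes. However, these isolates may make different surfactants, and halos favor mobile ones. Your low group could contain strong producers whose peptides remain at the colony, so your associations might reflect mobility.

Settle the phenotype first. Regrow all forty on duplicate plates, with three independent cultures each, and measure halos on one set. Suspend each unsprayed colony in 500 µL of sterile water, vortex for 10 seconds, and adjust to a common optical density if growth varies. Photograph a 20 µL drop after one minute on flat Parafilm. Convert its diameter to (sample − water) / (SDS − water), using control drops of water and 1% SDS. This captures activity without requiring migration over agar.

Nobody knows how common misranking is, so plot the two traits together and retest mismatches. Then run separate association analyses, accounting for species and relatedness. Use drop spreading for recoverable activity and halo width for reach. Do not merge the traits or interpret either as peptide concentration.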